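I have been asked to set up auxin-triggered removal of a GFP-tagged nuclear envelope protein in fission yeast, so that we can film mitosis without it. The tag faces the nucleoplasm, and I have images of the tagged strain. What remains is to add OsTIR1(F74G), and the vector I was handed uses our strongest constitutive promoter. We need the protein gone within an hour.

I should build weak and moderate versions too. In budding yeast, moderate ADH1 expression already suffices, while very strong TDH3 expression can cause more untreated loss and leave more target after auxin. That may not transfer to fission yeast, so I must check.

For each version, I will subtract untagged background, compare untreated signal with my receptor-free strain, and follow fluorescence for two hours after 0.5 µM adamantyl-auxin. I will film whichever strain has least protein at one hour with acceptable untreated loss, even if it makes less receptor.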